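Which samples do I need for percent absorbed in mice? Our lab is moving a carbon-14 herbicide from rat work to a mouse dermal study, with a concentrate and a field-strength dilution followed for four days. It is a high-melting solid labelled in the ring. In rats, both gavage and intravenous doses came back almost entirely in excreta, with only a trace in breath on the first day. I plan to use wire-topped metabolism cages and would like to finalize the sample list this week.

The usual approach is to add excreta to what remains in the body and cite the rat data as grounds for ignoring breath. Its flaw is that mice may convert the labelled carbon to CO₂ when rats hardly do. Being a ring-labelled solid is no protection, and whatever leaves through the wire top goes uncounted even though it was absorbed.

So collect expired air, above all for your dilution. At low dermal doses, something like a quarter of the absorbed label can leave this way, and even gavaged mice can understate the loss. Support for that figure is narrow, and it is unclear whether route, dose or duration is responsible. Only your own traps will give the value for your herbicide.

1. Replace the cages with sealed glass flow-through chambers that collect urine and feces separately. Use one animal per chamber and shield the treated skin from grooming.
2. Pull the outgoing air through four ice-cooled traps in series. The first two hold isopropanol for volatile organics, and the last two hold 1 N NaOH for CO₂.
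3. Swap them at 4, 8, 12 and 24 hours, then every day to the end. Count them individually, and swap sooner if the second of a pair shows breakthrough.
4. Add CO₂ and exhaled volatiles to urine, cage rinse, feces, gut contents, tissues and remaining carcass. Express this as a percentage of the applied dose, and report washed treated skin on its own as potentially absorbable.
5. Aim for 90–110% recovery, but weigh the gap against absorption. If 8% were missing and 12% absorbed, a passing balance could hide a large error.
6. Verify the source of trapped counts. Run a dosed, animal-free chamber for evaporation, precipitate the CO₂ as barium carbonate, and see whether radiochemical impurities could account for the amount.

You can return to open cages once a full four-day pilot under the same conditions shows negligible exhalation.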